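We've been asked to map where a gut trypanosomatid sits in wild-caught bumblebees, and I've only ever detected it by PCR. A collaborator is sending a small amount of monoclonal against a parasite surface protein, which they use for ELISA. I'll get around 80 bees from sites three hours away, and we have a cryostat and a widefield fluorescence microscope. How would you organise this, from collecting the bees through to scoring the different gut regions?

I'd bring the bees back alive, fix the guts and stain cryosections, but first test the antibody, since working in ELISA doesn't guarantee working on tissue. Some monoclonals lose their epitope in PFA, making infected guts look empty while negative controls look fine. Ask your collaborator for cultured parasites and compare them unfixed, fixed in PFA for as long as the guts will be, and as smears fixed in cold acetone or methanol, at about 1, 5 and 10 µg/ml. Then rehearse on a few infected and uninfected bees, including a secondary-only control.

Collect workers into individual ventilated tubes with sugar solution, recording species and site, and transport them cool and dark. Stagger trips so you can dissect about 20 within a day of capture. Keep faeces from each bee for phase contrast and your PCR, so you only spend antibody on positives and a few negatives.

Chill each bee, remove the whole gut into PBS and photograph it, cleaning tools between bees. Fix in 4% PFA for two to four hours at 4°C, wash, and sink in 30% sucrose overnight. Embed it straight in OCT with the orientation marked, then store at minus 80°C. If PFA failed your test, freeze the guts unfixed and fix the sections in whichever solvent worked. Avoid flushing the gut or puncturing the rectum, which loses unattached parasites.

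Cut 10 to 12 µm longitudinal sections onto charged slides at several depths. Block in 5% goat serum with 0.1% Triton, apply primary overnight at 4°C, then secondary at 1:500 for an hour with DAPI. A hydrophobic pen ring keeps volumes near 50 µl. Use a far-red secondary if your microscope allows, because pollen and cuticle fluoresce strongly in green.

Score crop, midgut, ileum and rectum blind, using five systematically spaced fields per region across three sections. Grade load from 0 to 3, separately for wall and lumen, and record missing regions as missing. Treat the bee as the replicate. Expect most parasites in the hindgut, especially the ileum, and confirm them at high magnification by the DAPI-stained nucleus and kinetoplast. If bees with plenty of parasites in their faeces give blank sections, suspect the staining.

If the antibody fails, use rRNA FISH on sections, or qPCR on separated gut regions from fresh bees if regional load is enough.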